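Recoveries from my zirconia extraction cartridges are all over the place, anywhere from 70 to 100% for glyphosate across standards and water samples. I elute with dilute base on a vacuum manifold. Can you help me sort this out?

My best bet is incomplete elution. Glyphosate binds strongly to zirconia through its phosphonate group and comes off slowly, so differences in flow between manifold ports become differences in recovery. Let the first portion of base soak for five minutes with the vacuum off, then elute at about 0.5 to 1 mL/min with two more portions. If you use dilute ammonia, try 0.1 M NaOH, provided your detection method tolerates the salt.

Before changing everything, sort your existing recoveries by amount loaded and by sample type. Scatter among identical standards suggests flow or cartridge variation. A trend with amount suggests a loading effect, with poor recovery at the low end pointing to strong sites or surface losses, and at the high end to breakthrough or too little eluent. Low results only in real waters suggest the matrix.

The quickest test is to run a standard and a spiked water in triplicate at your usual sample concentration, keeping the flow-through, wash and three successive eluates separately. Also spike a finished sample eluate. Glyphosate in the later eluates confirms that you need more time or stronger base.

If it appears in the flow-through, load more slowly, keep the bed wet, and use less sample or more sorbent. Phosphate competes for the sites, while calcium and iron complex glyphosate. Loading at a consistent, mildly acidic pH, around 3 to 4, is a sensible starting point.

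If the spiked eluate reads low, the problem is in the measurement. With FMOC derivatisation, neutralise the base and buffer every extract to about pH 9 with borate, adding EDTA after extraction for hard waters. With LC-MS, check for ion suppression. Use polypropylene throughout, because glyphosate adsorbs to glass.

If some variation remains and you have MS detection, add isotopically labelled glyphosate before extraction. Otherwise, take matrix-matched standards through the cartridges at concentrations bracketing your samples, since a single recovery factor won't cover this spread.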